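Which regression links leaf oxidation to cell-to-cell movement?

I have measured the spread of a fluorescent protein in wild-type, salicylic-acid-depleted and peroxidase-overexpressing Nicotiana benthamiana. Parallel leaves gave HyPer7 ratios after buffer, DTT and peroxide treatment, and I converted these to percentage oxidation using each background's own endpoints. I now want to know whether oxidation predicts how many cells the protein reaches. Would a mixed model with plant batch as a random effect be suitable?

Best answer: Check your predictor before fitting anything. DTT can oxidise HyPer7 in both altered backgrounds, depressing their percentages and potentially creating or reversing your slope. Evidence comes from one species and dose, so inspect your own data.

Discard every DTT minimum that is not below its time-matched buffer reading. Substitute ascorbate peroxidase alone, targeted to the sensor's compartment and confirmed to lower the ratio. Alternatively, if maxima agree, give every background wild-type endpoints and label the axis accordingly. Recompute 100 × (R − Rmin)/(Rmax − Rmin), then distrust any trend absent from the raw ratios.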